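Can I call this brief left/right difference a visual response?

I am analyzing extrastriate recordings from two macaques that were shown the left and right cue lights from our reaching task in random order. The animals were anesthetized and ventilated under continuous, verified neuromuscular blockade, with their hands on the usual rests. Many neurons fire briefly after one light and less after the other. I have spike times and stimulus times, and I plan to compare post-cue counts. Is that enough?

Comparing post-cue counts is the standard approach, and its weakness in a behaving animal is that it also captures anything the animal does in response to the cue. A waiting monkey may twitch the instructed hand too slightly to trip a video threshold, producing neural activity that looks sensory. There you would first try decoding the instruction from each animal's residual motion.

Your monkeys were anesthetized and under verified blockade. They were not preparing reaches and could not make cue-specific twitches or isometric contractions, so that explanation does not apply and you have no need for motion decoding.

Go ahead with your comparison. Choose a response window without reference to the left/right difference, subtract each trial's pre-stimulus firing rate, and test the two lights against each other by permuting their labels. Correct for the number of neurons tested, and report effect sizes and latencies for each monkey. You can describe a reliable difference as visual selectivity for the two lights under anesthesia.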